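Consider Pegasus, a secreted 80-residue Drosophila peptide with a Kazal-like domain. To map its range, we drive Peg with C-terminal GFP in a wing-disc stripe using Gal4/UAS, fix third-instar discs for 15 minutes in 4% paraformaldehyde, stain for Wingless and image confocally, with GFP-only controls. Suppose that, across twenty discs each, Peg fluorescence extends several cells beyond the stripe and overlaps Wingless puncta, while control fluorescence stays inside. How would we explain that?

We would read this as Peg being secreted from the stripe, travelling several cell diameters and reaching sites that also contain Wingless. The confined GFP control argues against leaky driver expression or spread during fixation.

We might hesitate because GFP, at about 27 kDa, is three times the size of Peg. For the tag to overturn our reading, however, it would have to make an otherwise stationary peptide travel. Misfolding would tend to trap the fusion in the producing cells, added bulk would slow it, and a masked binding surface would tend to reduce its overlap with Wingless. Weaker tethering could lengthen the range somewhat, but movement over a few cells is already ordinary behaviour for a small secreted protein. The tag therefore bears on the exact distance much more than on whether Peg moves.

Our explanation stands: Peg is released and spreads locally into Wingless-containing territory, where the two share surface sites or endocytic vesicles. That places it where it could act on Wingless, although confocal overlap does not itself demonstrate binding.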